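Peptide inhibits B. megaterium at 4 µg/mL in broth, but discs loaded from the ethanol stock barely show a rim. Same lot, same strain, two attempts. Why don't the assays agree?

Most likely the peptide isn't getting off the paper and through the agar. Broth puts it in direct contact with the cells, whereas a zone requires diffusion, so hydrophobic or cationic peptides often give a good MIC and hardly any zone. These are the causes I would consider, in order:

1. The peptide stays on the disc. Drying from ethanol can leave a deposit that binds to cellulose or redissolves poorly. Use wells instead, or spot the solution directly onto the lawn.
2. It binds or aggregates in the agar. Cationic peptides stick to agar's charged groups, and hydrophobic ones can precipitate as the solvent disperses. Try a thin layer of medium set with 1% low-EEO agarose, and allow two to three hours of diffusion in the cold before incubating.
3. The dose is too small, or possibly too large. Work out the micrograms per disc, since 10 µL of a 100 µg/mL stock delivers only 1 µg. Try 3, 10 and 30 µg. In wells, a hydrophobic peptide's zone can shrink or vanish at high doses. Whether discs do this is uncertain, so if your stock is around 1 mg/mL or more, also test tenfold and hundredfold dilutions beside it at the same volume.
4. The plate conditions are tougher. A heavy lawn or more salt and divalent cations can mask activity, so use the same base medium as your broth and a just-confluent inoculum.

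To tell these apart, put the same amount, say 10 µg, on a dried disc, in a well and as a direct 5 to 10 µL spot, with matching ethanol blanks and a standard antibiotic disc. Repeat this on an agarose plate. If the well beats the disc, the paper is responsible. If the spot clears only its own footprint and agarose gives larger zones, the agar is the problem. If even the spot fails, lighten the lawn and test that exact ethanol stock in broth, with a matched ethanol control.

If zones stay small, rely on broth microdilution, preferably in polypropylene plates to limit adsorption. Poor diffusion is no reason to doubt your 4 µg/mL, provided the solvent control grew normally.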